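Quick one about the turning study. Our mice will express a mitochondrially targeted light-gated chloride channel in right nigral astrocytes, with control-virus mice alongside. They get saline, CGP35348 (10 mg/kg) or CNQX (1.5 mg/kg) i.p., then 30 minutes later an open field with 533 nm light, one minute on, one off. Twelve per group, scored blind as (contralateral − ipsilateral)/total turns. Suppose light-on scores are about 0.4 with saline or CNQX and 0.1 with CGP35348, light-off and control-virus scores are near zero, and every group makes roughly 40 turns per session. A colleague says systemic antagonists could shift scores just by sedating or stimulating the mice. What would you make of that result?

Consider the session as the mouse experiences it. It is handled and injected, then waits 30 minutes while the drug is absorbed and the disturbance subsides. Saline mice go through the same sequence. In the arena it explores briskly and then gradually settles. Because light alternates every minute, both habituation and changing drug levels fall almost equally on lit and dark periods.

A sedated mouse would turn less, and a stimulated one might dilute its bias with extra turns in both directions. To dilute 0.4 to 0.1 that way, it would need about four times as many turns. Yet every group makes roughly 40, and the score already divides by the total. The change is from about 70% contralateral turns to 55%, in an animal turning just as much. A drug-induced side preference is also unlikely, since it should appear in darkness and in control-virus mice, and both score near zero.

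The other question is whether each drug is acting in the nigra when the light comes on. Thirty minutes is a reasonable interval, and the CGP35348 effect itself suggests sufficient exposure. CNQX enters the brain poorly, however, so at 1.5 mg/kg the mouse may reach the arena with many AMPA/kainate receptors unblocked. That limits the meaning of its negative result without affecting the CGP35348 comparison.

The result is best read as CGP35348 reducing the light-evoked turning bias by roughly three quarters, supporting a contribution from GABA-B receptors. Sedation or stimulation does not explain these numbers. CNQX has no effect at this dose, which falls short of excluding glutamate, and systemic dosing leaves the location of the relevant GABA-B receptors open.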